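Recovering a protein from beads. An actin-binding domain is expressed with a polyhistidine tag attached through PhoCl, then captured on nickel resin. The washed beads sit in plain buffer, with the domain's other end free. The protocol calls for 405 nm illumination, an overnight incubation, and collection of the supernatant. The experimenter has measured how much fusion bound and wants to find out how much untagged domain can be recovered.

PhoCl suits this job. Its weakness appears when a protein under load, such as talin in an adhesion, must disconnect within moments, because pulling does not assure fast release. That task needs the AsLOV2-Zdk2 pair, ideally slow-rebinding V416L, and gentle 458 nm pulses. Here the domain has a free end and can dissociate overnight, and a permanent cut is desirable. Illuminate, incubate and collect as written. Calculate recovery as moles of domain collected divided by moles of fusion bound, and use unlit beads to measure leakage.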